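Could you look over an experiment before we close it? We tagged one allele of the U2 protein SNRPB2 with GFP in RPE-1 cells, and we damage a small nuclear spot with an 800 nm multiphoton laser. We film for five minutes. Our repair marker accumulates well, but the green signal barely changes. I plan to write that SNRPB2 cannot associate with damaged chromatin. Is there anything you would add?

That sentence would mistake a flat trace for an inability to bind. Until sites saturate, enrichment goes roughly as site abundance × affinity × free fraction, and your SNRPB2 may be too occupied with splicing to move within minutes. This idea rests on SNRPA1 in U2OS cells, so it needs testing in yours.

Above all, make more protein available. Treat separate dishes for about an hour with vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. In another dish, transiently express roughly two to four times as much tagged protein, noting each nucleus's starting brightness.

Keep the laser dose fixed and film immediately. Subtract background, then divide the spot's after/before ratio by that of the nucleus. Count values above one only beyond the noise of undamaged regions, and check that GFP alone stays flat.

If all three changes reveal a spot, limited supply is plausible. Photobleach undamaged nuclei to see whether the drugs speed recovery. Even then, you will not have shown that SNRPB2 normally accumulates.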